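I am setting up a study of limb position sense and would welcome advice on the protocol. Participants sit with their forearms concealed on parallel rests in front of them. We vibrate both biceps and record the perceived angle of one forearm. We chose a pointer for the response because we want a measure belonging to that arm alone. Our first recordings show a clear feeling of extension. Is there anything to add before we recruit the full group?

The most useful change is to turn the unjudged forearm outward by about 90°, keeping its elevation. A pointer alone will not give you a single-arm measure. On parallel rests, vibration of the other biceps removes roughly a fifth of the illusion, some 2–3°, probably because the brain uses the difference between the arms' signals. Turning that arm away removes most of this influence.

The evidence is narrow, and nobody knows exactly how close the alignment must be, so verify this on your apparatus.

1. Always vibrate the judged arm. Test the other arm parallel and turned out, both with and without vibration, in at least three shuffled repeats.
2. Before each baseline, have both arms make a three-second flexor contraction at 30–50% effort.
3. Apply 70–80 Hz at about 1 mm, and measure the fall in judged angle at 30 seconds, still vibrating. Rest until the baseline returns.
4. Test within participants whether the second vibrator reduces that fall more in the parallel posture.
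5. Ask for judgements of the other arm during its own vibration in each posture, to confirm that its stimulus remains effective.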